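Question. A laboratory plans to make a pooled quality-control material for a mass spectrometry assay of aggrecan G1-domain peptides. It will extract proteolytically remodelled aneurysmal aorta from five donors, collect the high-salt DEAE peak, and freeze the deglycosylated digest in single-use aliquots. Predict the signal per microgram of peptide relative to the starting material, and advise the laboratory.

Model answer. The procedure selects on one part of a molecule but measures another. Whenever recovery depends on an association that only some copies have, part of the target is silently lost. Thus a debris-clearing spin of detergent-free worm homogenate removes a protein's membrane-bound copies, making it look depleted.

DEAE retains aggrecan through its glycosaminoglycans, so G1 cleaved from the chain-bearing region elutes early. The laboratory would discard much of its intended analyte.

In this tissue the loss is known to exceed the benefit of removing background, so G1 signal should fall, although the size for any one peptide cannot be predicted. Total aggrecan may look unchanged because C-terminal G3 tends to rise. The laboratory should make its control from dialysed, unfractionated extract, deglycosylated and trypsinised, and confirm each G1 peptide's signal before freezing the batch.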